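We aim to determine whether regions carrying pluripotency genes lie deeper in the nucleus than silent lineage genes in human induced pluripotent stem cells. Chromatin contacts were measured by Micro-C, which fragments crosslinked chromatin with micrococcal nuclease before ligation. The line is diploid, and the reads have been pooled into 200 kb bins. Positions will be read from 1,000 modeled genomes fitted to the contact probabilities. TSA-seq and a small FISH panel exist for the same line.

**Contact selection.** The final interchromosomal threshold will be about 0.002, with the intrachromosomal threshold chosen separately. This is the most consequential setting in the plan. As in Hi-C, chromosome placement is encoded in a multitude of infrequent contacts. Filtering at the customary 1%, or even at 0.008, would misplace regions and weaken A/B segregation. Expected occupancy is S × p for S structures and probability p, so we will accept contacts realized in only two models.

**Fitting.** Restraints will be added in tiers, from the highest probabilities to the lowest. Each tier will cycle between distributing contacts among structures and optimizing coordinates until convergence. All tiers will be completed however few violations remain, since that statistic ignores excluded contacts.

**Stability.** Three independent runs will be made. We will compare radial profiles and compartment segregation among runs and among the closing tiers. Wherever tier differences exceed run differences, positions will be flagged as still sensitive to the threshold.

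**Validation.** Predicted positions will be compared with TSA-seq, which will never enter the fit. Realistic folding within chromosomes will not count as validation of nuclear location.

**Supplementary restraints.** We will inspect the interchromosomal yield of the libraries. If it is low, we will add the FISH panel together with lamin DamID, where obtainable. DamID will also be considered if microscopy shows flattened nuclei. Fitted measurements will be excluded from validation.

**Calibration.** The proposed threshold derives from idealized simulations of a single cell type, and neither ligation noise nor lower thresholds have been assessed. Any departure in resolution, population size or modeling method will trigger recalibration. One population will serve as ground truth, its contact map will be simulated, and three reconstructions will be made at each of several thresholds. We will select one that recovers the true radial profiles before comparing the two gene sets.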